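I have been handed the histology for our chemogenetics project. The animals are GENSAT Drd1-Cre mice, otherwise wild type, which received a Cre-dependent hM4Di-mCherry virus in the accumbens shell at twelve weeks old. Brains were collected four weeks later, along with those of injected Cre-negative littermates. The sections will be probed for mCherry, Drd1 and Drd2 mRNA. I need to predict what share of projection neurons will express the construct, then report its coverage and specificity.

Recombination is permanent, so a cell's signal reflects whatever Cre it has made while the loxP sites were present. With an inherited floxed allele, that window includes all of development. This is one possible reason why this driver can remove a floxed gene's mRNA from most shell D2 neurons, although the evidence is limited. For such a cross, I would measure both populations against Cre-negative and germline-null mice.

Here the loxP sites arrived in a virus at twelve weeks. Any Cre that a D2 cell made in early life had nothing to act on. No endogenous gene has been cut, either, so there is no truncated transcript calling for a null. The ordinary prediction holds: expression should be largely in D1 cells, reaching at most about half of the projection neurons in the injected area.

I will do the usual counts.

1. I will hybridize Cre-positive and Cre-negative sections together with all three probes, including the standard negative-control probe on an adjacent section.
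2. I will set the mCherry threshold using the injected Cre-negative animals, since they show any signal from vector DNA or Cre-independent leak.
3. I will outline the injected part of the shell by the same rule in every mouse and code the images before scoring.
4. I will classify cells as Drd1-positive, Drd2-positive or both, then score mCherry in each.
5. For coverage, I will divide the number of cells positive for both mCherry and Drd1 by all Drd1 cells in the outline. For specificity, I will divide that same number by all mCherry cells.
6. I will report these values per mouse, together with the fraction of Drd2-only cells that are labeled.

If specificity is high and few Drd2-only cells are labeled, I will describe the expression as D1-selective. No additional crosses are needed.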